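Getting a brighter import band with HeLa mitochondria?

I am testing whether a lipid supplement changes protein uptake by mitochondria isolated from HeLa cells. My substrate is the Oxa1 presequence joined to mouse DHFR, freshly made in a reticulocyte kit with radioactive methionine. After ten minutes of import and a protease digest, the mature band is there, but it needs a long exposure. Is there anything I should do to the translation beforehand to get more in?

Best answer: Pipette it straight into warm, energised mitochondria, mix immediately, and titrate the amount upwards. Don't predilute it, as this precursor aggregates readily.

You may be advised to pellet it with ammonium sulfate and unfold it in urea. That can backfire with Oxa1's strong presequence, which recruits helpers such as TOMM34 from the lysate. The treatment probably removes them, costing more import than unfolding gains. This rests on work with yeast organelles, so split one translation and try both preparations on yours. Stay with untreated lysate unless urea increases the protected band.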